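The filaments of muscle embedded in Technovit 9100 resin lie roughly 30% closer together than in fresh tissue. Their X-ray peaks survive at shifted positions, while those of tough collagen can vanish, for unknown reasons.

Purified proteins err the other way. Formaldehyde at cell-fixing strength can link them into aggregates, inflating their apparent size while most cross-links still look reasonable. In both cases, orderly data describe something that preservation has altered.

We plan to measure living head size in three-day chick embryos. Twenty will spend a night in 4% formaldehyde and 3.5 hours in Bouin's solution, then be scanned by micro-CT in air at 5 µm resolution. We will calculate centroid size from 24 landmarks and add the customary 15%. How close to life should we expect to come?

These heads, too, are measured only after chemical treatment. Soft material can move while being preserved, and similar specimens move alike, so agreement hides the error. Landmark distances correspond to the filament spacings, and Bouin's to the resin processing.

Suspect an underestimate. Day 10.5 mouse heads can lose 26–27% of their linear size on this schedule, probably by dehydration, well beyond the usual 10–20% allowance. Fresh size is then the fixed value divided by 0.735, and our estimate would remain about 15% low. Labs report mixed results, and chicks need their own factor.

1. Split a pilot between the planned schedule and overnight 4% formaldehyde with 5% glutaraldehyde. Glutaraldehyde mixtures cost mouse heads only about 2–8%.
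2. Photograph each embryo submerged, in one position, when fresh, fixed and scanned.
3. Divide mean processed centroid size by the fresh mean, then divide study measurements by that fraction.
4. Compare each head's shape with its fresh shape, since a head that keeps its size can still deform in air.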